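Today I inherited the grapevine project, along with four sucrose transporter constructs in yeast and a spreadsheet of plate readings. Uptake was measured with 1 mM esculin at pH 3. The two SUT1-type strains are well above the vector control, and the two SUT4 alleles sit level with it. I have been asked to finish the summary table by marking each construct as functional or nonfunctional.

Normally I would score anything at vector level as nonfunctional, but that confuses a dead protein with one short of substrate. If these SUT4 alleles have low affinity, 1 mM could leave them mostly unoccupied and their uptake invisible. The bright strains only tell me that the assay suits high-affinity proteins.

I will leave both entries blank and rerun at 8 mM esculin. For a hypothetical Km of 8 mM, that lifts transport from about a ninth of maximum to half. I will also move to pH 5, since pH 3 may weaken SUT4 uptake. Each strain, vector included, gets an hour at 30 °C and two washes before I compare fluorescence per OD600.

To write "functional", I want a reproducible excess over vector that falls more with 20 mM sucrose than with equal glucose or sorbitol.

I am borrowing conditions from potato SUT4, and they have not worked in every lab, so I will check 2 and 4 mM too, each with its own vector wells. Any allele still silent goes on to radiolabelled sucrose.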